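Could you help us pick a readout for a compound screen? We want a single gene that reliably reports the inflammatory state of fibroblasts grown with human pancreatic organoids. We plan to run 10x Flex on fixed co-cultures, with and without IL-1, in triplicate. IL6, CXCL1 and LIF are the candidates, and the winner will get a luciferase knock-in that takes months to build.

The natural first move is to choose the largest induction and highest count in the gene matrix. But each count is a sum over probes, and one probe can contribute nearly all of it. You could spend months on what looks like several concordant measurements and is really one.

For each well-detected candidate, pool the raw probe-by-barcode counts by cell type and sample. Include cells that should not express it. Look at each probe's total, then calculate its normalized IL-1 fold change in fibroblasts.

If those fold changes match, use the default sum for induction, however lopsided the totals. Test the candidate by RT-qPCR if they differ by more than replicate scatter, if the weaker probes are too sparse to read, or if negative cells show clearly more than ambient signal. This inspection will reveal an imbalance without explaining it.

Choosing the most abundant candidate is a separate claim, because even balanced probes need not detect different genes equally. Shortlist on supported induction, compare the finalists by digital PCR, and then build the reporter.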